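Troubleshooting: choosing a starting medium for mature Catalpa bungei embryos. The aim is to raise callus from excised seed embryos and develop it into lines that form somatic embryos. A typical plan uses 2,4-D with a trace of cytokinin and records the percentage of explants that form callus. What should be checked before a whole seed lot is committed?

A callus total includes tissue that has no future. On 2,4-D with little cytokinin, these embryos give only brown callus, which dies on prolonged subculture.

Replace the recipe with MS containing 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA). Lighting is unsettled, but 16-hour days are the best bet. At day 20, count green, yellow and brown callus separately. Just over half the explants should give green callus.

Transfer green, compact pieces to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, in the light. Move those that turn yellow-green to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA for up to about six weeks. DKW with these last hormones gives no embryogenic callus.

This applies to half-sib family 12–13, collected about 80 days after full bloom. For other seed, first compare 1.0, 1.5 and 2.0 mg/L BA, and commit the lot to a dose whose green callus browns little and goes on to form embryos.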